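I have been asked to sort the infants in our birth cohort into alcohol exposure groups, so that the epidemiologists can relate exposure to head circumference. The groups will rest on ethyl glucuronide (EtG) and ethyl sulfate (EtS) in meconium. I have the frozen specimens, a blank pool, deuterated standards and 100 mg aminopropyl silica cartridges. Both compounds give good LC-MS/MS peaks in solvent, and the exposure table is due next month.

Most people would first elute both acids with 5% ammonium hydroxide in methanol. That recovers standards almost completely, but with meconium it also releases interferences, which could push an infant across a cutoff. Methanol with 5% formic acid likewise releases impurities alongside EtG.

What I need is ammonia in acetonitrile, which releases EtS while EtG and the impurities stay bound. After that, 1% acid removes impurities and 3% releases EtG. I will make the solutions fresh, by volume, and work in this order.

1. I homogenize 200 mg meconium with deuterated standards in 0.5 mL methanol, add 1 mL acetonitrile and centrifuge. Halving the acetonitrile can cost about half the recovery.
2. I condition with 1 mL methanol and then 1 mL of 1% aqueous formic acid, and load the supernatant.
3. I wash with 1 mL methanol, discard it and dry under vacuum for 3 minutes.
4. I collect EtS in 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile.
5. I wash with 1 mL of 1% formic acid in methanol, then 1 mL methanol, discard both and dry for 3 minutes. This wash is only established after the ammonia step.
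6. I collect EtG in another vial with 1 mL of 3% formic acid in methanol.
7. I evaporate the fractions separately under nitrogen at 50 °C, since mixing them wet forms signal-suppressing ammonium formate. I combine the residues in 100 µL of 0.1% aqueous formic acid.

The evidence covers only one sorbent brand, so I will first assay every fraction from spiked meconium and weaken the acid wash if it contains EtG. The matrix effect is 100 × (B/A − 1), where B is the response in blank extract spiked after cleanup and A is that in solvent. It can still exceed ±20%, so I will assign groups using matrix-matched calibration.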